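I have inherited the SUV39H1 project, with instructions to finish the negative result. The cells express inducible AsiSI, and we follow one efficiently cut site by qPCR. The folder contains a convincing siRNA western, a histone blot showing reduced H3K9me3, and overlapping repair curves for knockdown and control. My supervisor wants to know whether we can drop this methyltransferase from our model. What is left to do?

I need to find out whether SUV39H1 still reaches that break. A small surviving pool could supply one site while bulk methylation falls, so neither blot answers this.

I will transfect targeting and non-targeting siRNA identically, then collect chromatin before induction, at its end, and about 4, 16, and 24 hours later, adjusting to recruitment in the transfected control. The late samples matter because delayed arrival looks like absence early on. Westerns and repair PCR will come from the same harvests, and I will confirm comparable cutting.

I will ChIP SUV39H1, H3K9me3, total H3, and IgG, amplifying a distant locus and a region beside the cut so that broken molecules count. Residual occupancy is knockdown divided by control, both as percent input minus IgG, wherever the control clearly exceeds background.

This enzyme adds its mark, so effective depletion should prevent both recruitment and any break-induced gain in H3K9me3 per H3. If it still arrives, the requirement stays unresolved, and I will repeat these checks with a knockout or degron before we change the model.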